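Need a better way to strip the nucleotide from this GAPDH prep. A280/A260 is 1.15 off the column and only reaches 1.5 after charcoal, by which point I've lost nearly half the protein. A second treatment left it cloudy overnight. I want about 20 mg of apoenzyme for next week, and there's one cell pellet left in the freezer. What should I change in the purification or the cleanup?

I would replace the repeated batch charcoal treatments with one quick pass through a small charcoal column. Charcoal adsorbs protein, and apo-GAPDH is much less stable than the holoenzyme, which probably explains the cloudiness. Try this on 1 to 2 mg before committing the last prep.

1. Purify at 4 °C with 1 mM EDTA and 1 to 2 mM fresh DTT (added after any nickel step), and no added NAD. Aim for 40 mg to cover losses.
2. Remove the fines from acid-washed charcoal, mix it with cellulose powder for flow, and equilibrate thoroughly at pH 7.5 to 8.
3. Load at 5 to 10 mg/mL, comparing roughly 2, 5 and 10 mg charcoal per mg protein. Rinse through to recover trapped enzyme.
4. Filter the fractions, since scattering distorts the ratio, and pool those at 1.8 or above. Measure recovery by Bradford, because removing NAD itself lowers A280.

If the ratio stalls, add about 1 mM glyceraldehyde 3-phosphate and 5 mM arsenate to convert bound NAD to the more easily removed NADH, then gel filter. If recovery is the problem, try Blue Sepharose with salt elution, although binding varies between species.

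Strip the enzyme the day you need it, or store it as an ammonium sulfate suspension, and check activity before use.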